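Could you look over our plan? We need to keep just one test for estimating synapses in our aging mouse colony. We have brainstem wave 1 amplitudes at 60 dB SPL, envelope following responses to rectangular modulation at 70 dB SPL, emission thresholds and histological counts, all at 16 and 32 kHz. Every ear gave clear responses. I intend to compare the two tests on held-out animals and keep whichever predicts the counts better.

Your comparison is fair, and you can run it as planned. Such contests can mislead when mice with broad synapse loss have wave 1 measured only at 80 dB SPL. It predicts less well there, which flatters the envelope response. Your amplitudes were collected at 60, so that concern does not apply and no new recordings are needed.

1. Fit one linear model of synapse count for each test, pairing measurements by frequency. Include emission threshold with the envelope response. It is optional with wave 1.
2. Give both models identical splits in repeated ten-fold cross-validation, with all observations from an animal kept together.
3. Compare their root-mean-square errors, making sure that they improve on guessing the average and on using emissions by themselves.
4. Look for systematic misses at either frequency or in ears with high thresholds.

If one test is clearly and consistently more accurate, take that result at face value for your colony and keep it. A near tie is quite likely, in which case choose whichever is quicker on your rig.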